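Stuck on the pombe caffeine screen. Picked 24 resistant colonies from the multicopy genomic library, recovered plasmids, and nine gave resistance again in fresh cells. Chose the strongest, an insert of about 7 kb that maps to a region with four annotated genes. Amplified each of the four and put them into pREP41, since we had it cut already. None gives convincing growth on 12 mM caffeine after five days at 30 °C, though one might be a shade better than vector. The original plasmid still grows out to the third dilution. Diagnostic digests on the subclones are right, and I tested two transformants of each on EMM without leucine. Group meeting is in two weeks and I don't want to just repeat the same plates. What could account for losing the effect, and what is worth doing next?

My best bet is expression level. You swapped native promoters on a multicopy plasmid for the medium-strength nmt41 promoter, which may give too little. I'd map the activity on the original plasmid next, since that works whatever the explanation.

The possibilities, likeliest first, are these:

- Expression is too low or too late. Thiamine represses nmt41, including the thiamine in YES, and induction takes about 16 to 20 hours. Pregrow washed cells for 24 hours in thiamine-free EMM and use that for the caffeine plates too. Move your marginal candidate into pREP1 for stronger expression.
- The subclones are faulty. Digests miss PCR mutations, so sequence all four, checking the annotated start and any upstream ATG from the polylinker.
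- The active element isn't one of those full-length ORFs. Check the exact insert ends and PomBase for a truncated gene, noncoding RNA or small ORF. A gene missing even its last few codons reads into the vector and gains a tail, and that altered protein can do something the normal one doesn't. If you find one, translate to the first stop in the vector and test that exact version beside the full-length gene. Leave the latter untagged, since a C-terminal tag can mimic the tail.
- Two genes are needed together, in which case separate deletions will each weaken resistance.

This week, send off the sequencing, including both junctions of the original plasmid, and make three or four deletions of that plasmid by cutting and religating. In parallel, clone each gene into the library vector with its own flanks, roughly 1 kb upstream and 500 bp downstream, starting with the marginal one.

Next week, spot everything on 8, 10 and 12 mM caffeine and a drug-free plate, alongside the original plasmid and both empty vectors. A partial effect could be invisible at 12 mM. If deletions point to a gene that fails alone, keep trimming to the smallest active fragment.

Also end-sequence the other eight confirmed plasmids now. Overlapping inserts could narrow the region for you, and you can check for known resistance genes such as pap1, bfr1 and caf5. That gives you something for group meeting even if the cloning runs late.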